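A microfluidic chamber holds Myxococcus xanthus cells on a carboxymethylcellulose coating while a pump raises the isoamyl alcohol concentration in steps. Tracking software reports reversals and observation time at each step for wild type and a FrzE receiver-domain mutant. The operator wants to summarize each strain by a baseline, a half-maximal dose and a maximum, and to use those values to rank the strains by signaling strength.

Start from what is counted. At dose d, frequency is F = N/T, verified reversals divided by tracked time. The dose produces an internal signal S(d), which the polarity machinery converts into switching, so F = g(S(d)).

Removing a brake raises S. If g only rose and leveled off, the mutant would reach the wild-type plateau early, and three parameters would suffice.

Now let g fall when S becomes excessive. Wild type can still plateau, because its brake keeps S in the working range. The mutant exceeds wild type at low doses, then overshoots that range and nearly stops. FrzE receiver mutants follow this pattern, although excess signal is a genetic inference with an unresolved mechanism.

A low F therefore has two solutions, very little signal or too much, and cannot rank the strains. Plot every step from zero through the plateau beside a kinase null, add steps near half the plateau dose, and locate the crossover without a saturating fit.

To choose between the solutions, lower S by deleting the amplifier FrzZ. On the rising side of g, this cannot increase F. On the falling side, it brings reversals back. Rescue at high dose thus points to excess signal.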